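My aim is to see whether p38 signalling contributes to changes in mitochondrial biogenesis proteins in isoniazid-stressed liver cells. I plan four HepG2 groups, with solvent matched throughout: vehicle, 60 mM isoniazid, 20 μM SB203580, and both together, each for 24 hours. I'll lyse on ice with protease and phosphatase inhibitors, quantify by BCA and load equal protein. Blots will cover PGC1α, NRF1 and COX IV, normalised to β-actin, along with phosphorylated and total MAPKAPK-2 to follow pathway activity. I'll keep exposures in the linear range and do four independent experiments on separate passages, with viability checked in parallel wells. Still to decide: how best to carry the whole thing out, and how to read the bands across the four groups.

Let's follow the protein from well to band. Detached cells leave with the medium, and gentle lysis can leave nuclear PGC1α, NRF1 and membrane-bound COX IV in the pellet. We'll therefore record detachment alongside viability and use RIPA with sonication. Modest cell loss is tolerable, but heavy loss would mean lowering the dose.

Next comes BCA, where carried-over isoniazid can reduce copper and read as protein. Thorough cold PBS washes should remove most of it, and actin normalisation corrects modest loading errors. We can cross-check one set by Bradford.

Could SB203580 act elsewhere? At 20 µM it can affect other kinases, but these would have to drive the same protein changes to mislead us. That merits confirmation at a few micromolar or with an unrelated p38 inhibitor, without invalidating this first test.

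We can go ahead, adding inhibitor an hour before isoniazid and running each experiment's four groups on one gel. Phosphorylated over total MAPKAPK-2 should rise if isoniazid activates p38, and fall with inhibitor. We then compare isoniazid against vehicle with the combination against inhibitor alone. A smaller isoniazid effect under inhibition supports a p38 contribution, a larger one suggests p38 is protective, and an unchanged one suggests little involvement.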